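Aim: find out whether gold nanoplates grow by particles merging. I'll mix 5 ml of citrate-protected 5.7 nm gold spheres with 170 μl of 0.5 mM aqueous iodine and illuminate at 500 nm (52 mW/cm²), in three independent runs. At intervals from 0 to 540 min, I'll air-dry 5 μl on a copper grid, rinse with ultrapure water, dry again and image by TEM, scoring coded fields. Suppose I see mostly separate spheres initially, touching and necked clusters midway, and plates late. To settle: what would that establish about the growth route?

Let's start with what TEM sees: gold left on a grid after a droplet has evaporated. We want to know whether particles joined in the flask, but drying also pushes them together, and rinsing afterwards cannot undo that.

Could drying give us actual necks? Our iodine starts at roughly 16 µM, and it and the resulting iodide bind gold strongly, displacing citrate and making surface atoms mobile. Evaporation concentrates the remaining reagents just as particles touch. Gold spheres this small can then fuse at room temperature, with further sintering possible under the beam.

Now suppose plates actually grow by atom addition, with iodine helping small spheres dissolve and feed larger crystals. What would we see? Early on, we could have separate spheres, still largely protected by citrate. Midway, we would have less protected spheres that neck on drying. Late, we would have plates. That is the same sequence, so the clean first sample doesn't clear the drying step: the surfaces change over time. Independent runs would reproduce the artefact too. Even clusters formed in solution might be bystanders, since we never follow one into a plate.

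So we would establish that plates form, and that midway particles are prone to clustering, but not that plates grow by merging. We should look for clusters in the liquid using time-resolved scattering and extinction spectra, then check for necks by cryo-TEM, alongside a dark iodine control. Showing that those clusters become plates needs more direct evidence, such as low-dose liquid-cell tracking with beam-only controls.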